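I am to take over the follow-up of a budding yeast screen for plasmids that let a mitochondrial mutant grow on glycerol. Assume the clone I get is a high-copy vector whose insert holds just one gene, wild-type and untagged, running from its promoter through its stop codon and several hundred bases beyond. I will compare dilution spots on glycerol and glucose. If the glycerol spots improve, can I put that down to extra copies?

The natural first move is to retransform the mutant and spot it against empty vector. Is there any reason that would mislead me here?

It could if the insert ended within the coding sequence, or if I were relying on a C-terminally tagged subclone. Either can attach foreign residues, and for Sgv1 in H3K36R yeast on caffeine those residues create rescue that the normal gene lacks. I would then have to translate across the junction and build a full-length, untagged version.

But this clone is already that version. Ribosomes will reach the gene's own stop well before any vector sequence, and no tag is encoded. Recloning would only give me the same protein again.

So I will transform fresh mutant cells with the clone and with empty vector, grow several transformants of each under selection, and match their densities. I will spot tenfold dilutions side by side on glycerol, with glucose as the loading check. If the clone reproducibly improves growth on glycerol, I will credit extra copies of the wild-type gene.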